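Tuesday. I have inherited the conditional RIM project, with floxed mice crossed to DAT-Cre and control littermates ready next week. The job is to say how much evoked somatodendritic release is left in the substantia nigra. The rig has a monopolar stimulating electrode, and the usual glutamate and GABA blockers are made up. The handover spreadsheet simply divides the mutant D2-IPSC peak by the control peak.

I should compare the genotypes while both are in UK14,304, and finish each recording with idazoxan. My electrode will fire norepinephrine axons too, and those keep their RIM. Their D2 current would hardly show in a control, yet it could be half of whatever I see in a knockout. Activating their α2 autoreceptors should quiet them.

Could I just subtract a sulpiride trace? No, because that blocks the response to both sources.

So I'll deliver five pulses at 40 Hz each minute and take three steady peaks as B. Then I'll run 1 µM UK14,304 for eight minutes and take three more as U. Eight minutes of 1 µM idazoxan should bring the response back. Otherwise, I can't exclude rundown.

The spreadsheet needs a column for 100 × mean U(knockout) / mean U(control), averaged by mouse first. I'll keep the old ratio next to it. If my reasoning holds, both genotypes will lose similar picoamps, with knockouts losing proportionally more.

Even then, I can't call the remainder RIM-independent, because some protein might linger.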